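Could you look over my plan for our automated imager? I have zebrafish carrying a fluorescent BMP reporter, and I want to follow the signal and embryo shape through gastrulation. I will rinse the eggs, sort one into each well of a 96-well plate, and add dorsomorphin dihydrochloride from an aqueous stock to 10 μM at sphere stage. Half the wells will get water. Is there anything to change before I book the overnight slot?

Your eggs go straight from rinsing into wells, so they will still have chorions when dosed. This salt at 10 μM is reported to dorsalize enclosed embryos much more weakly, which could leave you imaging two nearly identical groups.

At about 3 hours post fertilization, put all the embryos in 0.5 mg/mL pronase. Stop when gentle swirling collapses the first chorions, then wash three times in E3. Line the wells with a thin layer of 1% agarose, because bare embryos tear on plastic, and check that you can focus through it. In such small wells, agarose can dilute the dose considerably, so pre-equilibrate it with drug or control medium.

Make the treatment in bulk, using 5 μL of 10 mM stock per 5 mL of E3. Load embryos at sphere with a wide, fire-polished pipette, keeping them submerged. Hold the plate at 28°C, dark between exposures, and expect moderate dorsalization.

The chorion effect rests on one laboratory's unquantified observation. You can check it by reserving wells for intact siblings with and without drug.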